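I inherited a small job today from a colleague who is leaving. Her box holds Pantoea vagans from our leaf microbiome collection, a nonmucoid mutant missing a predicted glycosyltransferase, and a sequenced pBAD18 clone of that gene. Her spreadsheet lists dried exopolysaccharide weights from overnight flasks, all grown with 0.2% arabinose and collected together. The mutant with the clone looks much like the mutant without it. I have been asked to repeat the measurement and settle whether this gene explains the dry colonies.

If I simply repeat her flasks, I will have the same ambiguity. The clone might do nothing, or it might make so much transferase that polymer synthesis suffers as badly as with none. This plasmid has many copies and leaks a little, and that little could be the right amount. The measurement I most need is the one she never took, the mutant with the clone and no arabinose.

I also need to induce the clone in the wild type. If that cuts its yield or slows it compared with empty vector, her negative result tells me nothing about the gene. That makes four strains, with each background carrying either clone or vector.

I will start them without arabinose and use glycerol medium for the assay, since glucose would repress the leak. Each gets a zero flask and a 0.2% flask, in replicate. I have shaker room for 0.0002%, 0.002% and 0.02% too, although weak induction may vary from cell to cell.

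Her common harvest time bothers me. Overexpressing cells could be hours behind, and no division would make those cultures equivalent. I will record growth curves, collect at a matched phase, and then divide polymer weight by cell density.

For each concentration I will work out 100 × (C − M)/(W − M), taking C from the mutant with clone, M from the mutant with vector and W from the wild type with vector.

If the zero flasks rescue repeatably, I will call the gene confirmed even if induction erases the effect. If rescue is partial and the wild type tolerates induction, I will raise the dose, stopping at the lowest that gives roughly normal yield and normal growth. If all doses fail, I still owe the gene a single-copy test with its own promoter. Should the mutant have altered lipopolysaccharide bands, I will check those across doses too, as their requirement may differ.

I should not assume the answer. This behavior has little evidence behind it and no known mechanism, so both induced and uninduced flasks stay in.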